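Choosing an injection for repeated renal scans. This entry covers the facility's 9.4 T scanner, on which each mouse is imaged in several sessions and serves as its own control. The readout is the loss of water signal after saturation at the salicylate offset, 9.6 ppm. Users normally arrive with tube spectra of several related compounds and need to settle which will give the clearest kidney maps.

1. Shortlist aspirin DL-lysine alongside sodium salicylate, even if its tube spectrum is blank. Esterases turn aspirin into salicylate within minutes, and it can give faster-rising, roughly threefold greater kidney contrast, apparently through better delivery. Tube rankings cannot reveal this.
2. Give each mouse both agents in random order, allowing washout between sessions, so that animal differences cancel. Use 100 µL of fresh 300 mM solution intravenously. Confirm tolerability first, because this is about 240 mg/kg of aspirin.
3. Before injecting, acquire a B0 map, unsaturated images (M0) and baselines at ±9.6 ppm, since each session needs its own reference. Saturate at 6 µT for 3 seconds, with a 10-second repetition time.
4. Alternate offsets for 60–70 minutes. Both agents peak at 30–40 minutes, so short sessions conceal the difference.
5. Compute 1 − Mz(+9.6 ppm)/M0 from the saturated signal Mz, then subtract the baseline mean to isolate the agent's contribution.
6. Choose from your paired curves. The advantage rests on limited evidence at 11.7 T, and its size needs confirming on this magnet.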